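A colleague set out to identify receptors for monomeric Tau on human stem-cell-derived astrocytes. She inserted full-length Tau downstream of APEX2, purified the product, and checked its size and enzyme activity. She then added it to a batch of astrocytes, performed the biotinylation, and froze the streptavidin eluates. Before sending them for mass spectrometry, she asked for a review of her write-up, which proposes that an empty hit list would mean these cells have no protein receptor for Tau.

With Tau downstream, the enzyme sits on Tau's N-terminus, where it can prevent cell binding altogether. Leaving the heparin-binding repeats intact does not protect against this. The likely explanation is that the bulky tag shields an N-terminal region that associates with membranes. Her size and activity checks cannot detect such a defect, so an empty list would say nothing about receptors.

The eluates should stay frozen while she makes a fusion with APEX2 at the C-terminus. Repeating the labeling with more protein or a longer linker may only waste more astrocytes.

She should first purify both fusions and the enzyme alone, and compare them on a neuroblastoma line at matched concentrations, for example 25, 75, 200 and 600 nM. Binding should run for 30 minutes at 4 °C without serum, followed by cold washes. Next she should immunoblot the cell-associated protein with the inputs alongside. An activity readout will also serve if it is normalized to each preparation's specific activity.

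At every concentration, net binding is the fusion's signal minus that of the enzyme alone. She should keep the orientation that gives a rising curve. If only her original is flat, tag interference is the likely cause and the eluates should be set aside. If neither rises, she needs to test untagged Tau before deciding that binding sites are absent.

She can then return to astrocytes with the validated probe, add biotin-phenol and peroxide, and rank proteins by enrichment over a free enzyme control. Candidates need confirmation by co-immunoprecipitation with Tau carrying no enzyme, by purified ectodomain binding, and by measuring uptake after knockdown. A heparin condition will help establish whether heparan sulfate matters in her cells.

This advice has a narrow basis in one tag on full-length monomer in one cell line, and shielding remains an interpretation. Her own comparison should settle the choice.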